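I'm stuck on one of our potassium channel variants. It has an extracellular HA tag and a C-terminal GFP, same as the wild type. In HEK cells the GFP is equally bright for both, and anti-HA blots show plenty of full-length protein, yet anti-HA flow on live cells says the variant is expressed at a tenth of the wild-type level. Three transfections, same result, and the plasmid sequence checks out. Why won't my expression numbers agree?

Your numbers are probably all correct. GFP and blots report total protein, whereas anti-HA on live cells sees only the surface, so the variant is most likely made normally but trafficked poorly.

1. Retention in the ER is the best bet. Look for GFP overlapping calnexin. If the channel is glycosylated, retained protein should remain Endo H sensitive and show less of the mature band. Try 24 hours at 27 to 30 °C, which rescues many folding mutants.
2. The channel may reach the surface but leave faster. Label with anti-HA on ice, warm to 37 °C for 0, 15, 30 and 60 minutes, then add secondary antibody in the cold and compare the loss with wild type.
3. The variant may mask the HA epitope, especially if it lies near the tagged loop. You would then need a surface measurement independent of HA.

I would start with surface biotinylation and a GFP blot, including a cytosolic protein as a leakage control. Low surface signal confirms a trafficking defect, while normal signal points to masking. Patch clamp is a useful fallback, although gating changes also affect current.

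For the figure, report surface HA relative to GFP in live cells within the same GFP gate. If this is a heterozygous patient variant, also coexpress it with wild type to test for dominant negative retention.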